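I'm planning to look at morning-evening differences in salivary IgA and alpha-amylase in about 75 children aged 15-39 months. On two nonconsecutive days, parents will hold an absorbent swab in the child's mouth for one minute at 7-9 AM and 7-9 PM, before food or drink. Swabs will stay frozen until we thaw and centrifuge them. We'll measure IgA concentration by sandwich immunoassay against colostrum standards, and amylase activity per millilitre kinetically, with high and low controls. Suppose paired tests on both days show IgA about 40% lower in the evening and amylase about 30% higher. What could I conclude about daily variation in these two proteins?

Let's put the two changes side by side: evening IgA is 0.6 times its morning value, and evening amylase is 1.3 times its morning value. Both are per millilitre, so we should ask whether we are just seeing a change in water content. Saliva flow is low during sleep, and morning samples could well be more concentrated.

But dilution multiplies both proteins by the same factor. If it explained the whole IgA fall, amylase should also drop by 40%, whereas it rises. Dividing 1.3 by 0.6, we get a roughly 2.2-fold rise in amylase relative to IgA, and any shared dilution cancels from that ratio. Flow could still contribute to the IgA fall, but then it would be hiding part of the amylase rise.

We might also worry about protein sticking to the swabs. With the same material and handling, a constant fractional loss cancels within each pair. To manufacture this pattern, recovery would have to shift substantially with time of day, and differently for the two proteins, on both days. That is unlikely unless morning and evening volumes differ greatly, which we can check when spinning the swabs.

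We can therefore conclude that these children show reproducible, opposite morning-evening patterns on average, with IgA concentration higher in the morning and amylase activity higher in the evening. A general change in saliva concentration cannot explain both. We should report them as per-millilitre differences, since secretion rates need flow measurements, and two time points cannot locate the peaks or separate a circadian clock from sleep and activity effects.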